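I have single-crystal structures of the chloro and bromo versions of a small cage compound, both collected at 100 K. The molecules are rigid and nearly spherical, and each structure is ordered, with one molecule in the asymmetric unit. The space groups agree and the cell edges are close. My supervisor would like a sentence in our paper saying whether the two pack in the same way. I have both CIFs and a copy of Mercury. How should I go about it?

The ordinary packing overlay will serve you well. Its default cluster of 15 molecules becomes misleading with very long or flat molecules, because the whole cluster can sit inside one double layer and reveal nothing about how the layers stack. Your molecules are nearly spherical, so the nearest neighbours surround the central one on every side. The default cluster already samples all three directions.

1. Load both CIFs into Mercury's Crystal Packing Similarity tool.
2. Allow molecular differences, so that the change of halogen does not block the comparison.
3. Keep the cluster at 15, with tolerances of 20% on distances and 20° on angles.
4. Look at the overlay as you normally would, and note the number matched together with the root-mean-square deviation (RMSD).

If all 15 match, that result and your corresponding cells support calling the crystals isostructural. Give the count, RMSD, atoms and tolerances in the paper. If some neighbours fail, see whether they just miss a tolerance or really sit differently, and describe what you find.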